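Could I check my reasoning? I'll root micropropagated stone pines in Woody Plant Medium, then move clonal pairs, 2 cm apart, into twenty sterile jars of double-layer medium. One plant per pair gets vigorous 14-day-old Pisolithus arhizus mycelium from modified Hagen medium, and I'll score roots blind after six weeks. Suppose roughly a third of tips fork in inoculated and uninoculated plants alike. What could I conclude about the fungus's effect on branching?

You could conclude very little, and in particular you couldn't say that the fungus has no effect on branching. Your uninoculated plants will probably have been exposed to it for much of the experiment.

What I keep coming back to is the shared jar. For the second plant to be a control, the fungus and its products would have to stay on their side of a 2 cm gap for six weeks. Vigorous Pisolithus extends very roughly a millimetre or two a day on a suitable medium, so it could cross in two or three weeks, and the roots will be growing into that gap as well. That leaves weeks for contact and forking. Even if the hyphae were slow, small fungal compounds such as auxins can diffuse that far through the gel in days, and both plants share any ethylene in the headspace. Both signals can promote dichotomous branching in pine.

So could the fungus have caused the forking in both plants? It could. But pine roots can also fork in culture without any fungus, so a third of tips might simply be the baseline for these clones on this medium. Those opposite explanations predict the same result, and twenty jars scored blind won't separate them, because every jar has the same problem. Finding a mantle or Hartig net on the control roots would confirm spread, although clean roots wouldn't rule out chemical signals.

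I'd keep the clonal pairing but put the two plants in separate jars, giving the control a sterile plug of the same Hagen medium. At harvest, check that the inoculated roots are colonised and the controls are clean. If both groups still fork at about a third, you can then say that the fungus adds little to forking under these conditions.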